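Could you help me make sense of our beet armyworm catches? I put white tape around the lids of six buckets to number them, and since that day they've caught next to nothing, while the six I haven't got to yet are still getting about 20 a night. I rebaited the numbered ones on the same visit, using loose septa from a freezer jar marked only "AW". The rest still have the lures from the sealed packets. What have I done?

You have most likely put in the wrong lures. "AW" could easily mean true armyworm or fall armyworm, whose pheromone blends won't bring in beet armyworm in any numbers. The other six traps show that the moths are still flying.

These are the causes I'd consider, in order:

1. The septa are for another species. Any true or fall armyworms in the numbered buckets would be a strong hint. Replace the septa with beet armyworm lures from sealed packets.

2. They are the right species but spent or contaminated. Loose septa may be old or previously used, or may have picked up other pheromones in the jar. The fix is the same.

3. The tape or reassembly changed the traps. White tape itself is very unlikely to stop the catch, but check that it isn't obstructing the entrance, that the lures are in their baskets, and that the buckets are seated with any kill strips back inside.

To tell these apart, put sealed-packet lures in three numbered buckets, leave their tape on, and keep the other three as they are. Use fresh gloves and carry the old septa away in a closed bag. At 20 moths a night, two or three nights should settle it. If you have no spares, borrow lures from three working traps.

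If those three recover, rebait the rest and retire the jar. If they stay empty, fit clean lids and lure baskets and number them with a paint pen, which deals with both the tape and any residue from the wrong pheromone. If that fails too, swap one with a working trap to see whether the problem follows the bucket or stays with the location.

Record the numbered traps' catches since rebaiting as missing rather than zero, and use the untouched six for that period. Keep future lures frozen in their original packets, marked with the full species name and date received.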